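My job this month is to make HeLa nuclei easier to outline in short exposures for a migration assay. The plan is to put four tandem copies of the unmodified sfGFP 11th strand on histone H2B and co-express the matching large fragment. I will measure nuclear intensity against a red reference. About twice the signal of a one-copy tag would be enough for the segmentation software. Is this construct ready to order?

Before ordering any repeated strand, I need to ask which split protein it comes from. With mNeonGreen3A, four native copies on H2B in HeLa cells are only about a third brighter than one, and its relative mNG3K also gains little. For an mNG3A array I would remove each Asp-Met-Met tail and screen aspartate-ended versions, with and without tyrosine 12.

Our strand comes from sfGFP, though. Those tags more than double their signal at four copies with no redesign, and doubling is what the software needs. I am not counting on a fourfold gain. The mNG3A edits were made for a different strand, and there is no shortfall here for them to fix.

The work is therefore ordinary cloning. I will fuse the four repeats in frame to H2B, verify the insert, and co-express it with the large fragment and the red marker. Then I will read background-subtracted green over red in each nucleus and set the exposure. I am ordering the four unmodified sfGFP copies as drawn.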